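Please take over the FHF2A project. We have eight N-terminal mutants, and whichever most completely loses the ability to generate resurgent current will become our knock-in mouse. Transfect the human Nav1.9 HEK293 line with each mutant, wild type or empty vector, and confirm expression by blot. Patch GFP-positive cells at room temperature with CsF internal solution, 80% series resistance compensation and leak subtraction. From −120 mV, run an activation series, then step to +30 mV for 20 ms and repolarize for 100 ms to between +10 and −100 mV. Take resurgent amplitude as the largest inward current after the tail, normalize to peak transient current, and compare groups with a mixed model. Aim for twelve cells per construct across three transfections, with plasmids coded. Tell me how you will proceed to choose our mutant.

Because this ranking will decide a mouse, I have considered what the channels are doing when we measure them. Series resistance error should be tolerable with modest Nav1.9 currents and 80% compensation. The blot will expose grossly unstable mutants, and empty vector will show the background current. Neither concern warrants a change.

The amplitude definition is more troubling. Is the largest current in a 100 ms step necessarily resurgent? Nav1.9 has substantial window current, so it may not be. Reasoning cannot supply the kinetics, which come from a small body of experimental data on this channel. Resurgence peaks at about 2 ms and decays, while an FHF-independent current builds over tens of milliseconds and persists. That late current could disguise our best null.

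The smallest check is to overlay normalized wild-type and empty-vector traces across the repolarization voltages. An early hump only in wild type, with a late rise in both, means the whole-step maximum mixes two currents. No late rise would mean little contamination here. No distinct hump would mean we cannot yet rank anything.

Once the hump is confirmed, I will measure it near −85 mV in a fixed window starting at about 4 ms, earlier if control tails allow, and ending before the slow rise. I will not subtract late current, which could make a partial mutant look null. Our mutant will be the well-expressed one whose early current, normalized to peak transient current, is nearest empty vector.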